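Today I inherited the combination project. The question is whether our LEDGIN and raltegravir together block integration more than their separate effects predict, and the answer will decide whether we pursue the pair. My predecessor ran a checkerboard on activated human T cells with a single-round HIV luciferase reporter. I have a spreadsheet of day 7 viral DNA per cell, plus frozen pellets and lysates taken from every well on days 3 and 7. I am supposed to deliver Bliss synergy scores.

Scoring the spreadsheet as it stands could produce a false interaction, because every value combines integration with a week of cell competition. Cells that express the reporter seem to be outgrown, so the vehicle wells lose proviruses, while wells with silenced proviruses hold on to them. The LEDGIN would look too weak, and my Bliss expectation would inherit the error. Rerunning only the late pellets with an integration-specific assay would leave that problem intact, and even cell counts across the plate would prove nothing.

What I need most is the day 3 material.

1. I will run nested Alu-LTR qPCR on those pellets, normalized to a single-copy gene, to get integrated copies per cell, I. Total DNA at that stage would include unintegrated forms.
2. For each well, I will calculate f = I(well, day 3)/I(vehicle, day 3). Bliss independence predicts f(combination) = f(LEDGIN) × f(raltegravir). Observed values reproducibly below that product would suggest synergy.
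3. I will normalize day 3 luciferase to protein and vehicle, then divide by f. This estimates expression per provirus and shows which wells are silenced.
4. I will run the same qPCR on the day 7 pellets and calculate retention, R = I(day 7)/I(day 3).
5. I will map R(well)/R(vehicle) across the plate, since this is how much the late harvest inflates residual integration. If it rises with dose, I will describe the old values as persisting proviruses. If it stays near 1, the late harvest was acceptable.
6. I will compare the single-drug rows at matched IC50 multiples. Late DNA falling with raltegravir but not with the LEDGIN would favor selection over lingering unintegrated DNA. High raltegravir doses can leave quiet, stable proviruses as well, so I will inspect that edge carefully.

Retargeting could shift Alu-LTR efficiency, which should largely cancel in R but might affect f. Outgrowth is also only inferred, from few donors, and could start before day 3. If the scores are borderline, I will repeat the plate with harvests on days 2, 3 and 4.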